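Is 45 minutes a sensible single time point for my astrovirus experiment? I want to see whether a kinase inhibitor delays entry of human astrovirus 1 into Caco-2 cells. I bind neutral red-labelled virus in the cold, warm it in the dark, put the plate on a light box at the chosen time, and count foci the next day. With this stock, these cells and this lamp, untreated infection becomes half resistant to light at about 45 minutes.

Most people would simply use the half-time they already have, and here that is correct.

A genome release time becomes misleading when it is used to schedule the addition of neutralizing antibody. Although uptake happens first, astrovirus can take about an hour to half-escape a monoclonal and about two to half-escape serum, so an early stop leaves sparse controls. Metapneumovirus, by contrast, can get past halfway within ten minutes. Antibody experiments therefore need their own curve, sampled early and late with the same virus, cells and reagent.

You stop with light. Resistance to light develops as the genome separates from the dye, and your half-time was obtained with the very procedure you will use. Go ahead as follows.

1. Prepare replicate inhibitor and vehicle wells, with an illuminated set and a dark set for each. Handle everything under safe lighting.

2. Bind virus in the cold and wash as before. Illuminate one control before warming, and confirm that very few foci survive.

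3. Warm the remaining plates for 45 minutes, then illuminate at your established distance, duration and temperature. Keep the dark set wrapped in foil and otherwise treat it identically.

4. Stain and count as usual. Check that the monolayers are healthy, including those that received both inhibitor and light.

5. For each treatment, calculate resistant fraction = illuminated foci / dark foci. The separate denominators account for effects on overall infection. Vehicle should fall near 0.5.

6. Compare the fractions across independent repeats. A lower value with inhibitor indicates a delay at or before genome release. If you want the fold change in half-time, follow up with full curves.

There is no reason to stretch the interval to two hours. By then most control virus would be light resistant, and a modest delay would be harder to see.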